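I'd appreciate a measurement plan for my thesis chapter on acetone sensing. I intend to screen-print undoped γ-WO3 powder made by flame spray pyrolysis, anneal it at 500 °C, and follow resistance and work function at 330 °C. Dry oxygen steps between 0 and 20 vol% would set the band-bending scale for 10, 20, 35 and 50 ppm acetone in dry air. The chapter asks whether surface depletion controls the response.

What stands out is your powder: flame-made γ-WO3 with no dopant. Its resistance and work function trace a non-monotonic curve as dry oxygen changes, even though acetone in dry air gives an ordinary log-linear plot. Any scale drawn from that curve would vary with the stretch you fitted. Drying the gas does not ensure that only band bending moves, since work function also includes electron affinity and the bulk Fermi position.

Spend your first session taking the hot film from 20% oxygen to none and back, with both readings stable before each change. It qualifies as a reference only if ln R follows φ linearly along the same path both ways. If it doubles back, show it in the chapter without a fit.

Then run your four acetone levels at unchanged oxygen, measuring both signals from dry synthetic air. Given a straight plot and shifts far above noise, fit ln(R/R_air) = Δφ/(mkT). Expect m somewhat greater than one. A proportional affinity or bulk term would also leave the plot straight, so write that result up as an apparent m consistent with depletion control.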